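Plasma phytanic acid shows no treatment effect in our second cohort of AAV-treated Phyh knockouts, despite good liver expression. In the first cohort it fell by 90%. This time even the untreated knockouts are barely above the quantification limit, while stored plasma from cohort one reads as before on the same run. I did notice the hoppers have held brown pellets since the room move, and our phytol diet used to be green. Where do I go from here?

Your second cohort has almost certainly been eating standard chow since the move. Phyh knockouts accumulate little phytanic acid without dietary phytol, so there was almost nothing for the vector to lower. The stored plasma shows that the assay is working, and this result says nothing against your treatment.

Ask the facility today for the bag label, lot number and feeding records, and check whether the special diet instruction followed the cages. Save some pellets from the hoppers. Color is only a clue, so if the records say phytol diet, have them tested against any remaining green pellets in case the lot was misformulated or degraded.

If the mice are still alive, you can probably rescue the cohort, since AAV expression in adult liver generally lasts for months. Take a baseline bleed, restart all groups on verified diet at the first cohort's phytol concentration, and bleed every two weeks or so. Once untreated levels have risen, compare groups after the same length of exposure as before. Weigh them at least twice weekly, because knockouts can lose weight quickly on phytol.

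If they have already been collected, keep the tissues for expression and safety data, record the diet deviation, and repeat the efficacy study. Next time, put the diet on every cage card and confirm elevated plasma phytanic acid before dosing.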